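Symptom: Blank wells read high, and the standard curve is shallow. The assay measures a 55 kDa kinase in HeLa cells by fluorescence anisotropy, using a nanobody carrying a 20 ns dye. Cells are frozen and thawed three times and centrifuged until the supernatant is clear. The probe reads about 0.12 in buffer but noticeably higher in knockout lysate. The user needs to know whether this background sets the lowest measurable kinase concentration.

Likely cause: Suspect dissolved DNA and RNA first, because both survive centrifugation. They can thicken the sample or bind a cationic dye, slowing the probe as though it had found its target. Blank subtraction cannot recover the range this costs.

Remedy: Lyse in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type nuclease that cuts both DNA and RNA. For 50 million cells per mL, start with 90 minutes at 37 °C, or go colder if the kinase is unstable. Spin at 20,000 × g for 20 minutes at 4 °C.

Verification: The benefit varies and its mechanism is unproven, so read an irrelevant nanobody with the same dye in buffer, digested lysate and lysate incubated without enzyme. Extend digestion until the background levels off, and immunoblot to confirm intact, soluble kinase. If an offset persists, examine probe-free lysate for optical background, then test for nonspecific binding. Only then calculate the detection limit as 3.3σ/slope, using the standard deviation of digested knockout blanks and the slope of standards in that same lysate.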